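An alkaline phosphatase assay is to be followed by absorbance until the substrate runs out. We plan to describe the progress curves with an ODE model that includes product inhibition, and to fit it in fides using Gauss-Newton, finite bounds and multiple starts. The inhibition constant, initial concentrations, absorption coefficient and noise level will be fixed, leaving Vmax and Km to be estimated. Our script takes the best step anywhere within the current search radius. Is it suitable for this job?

Start from the readings. Each absorbance is a predicted value plus independent Gaussian noise of standard deviation σ. With residuals r = (predicted − observed)/σ, maximizing the likelihood means minimizing ½rᵀr. The residual Jacobian J has one column for Vmax and one for Km, so g = Jᵀr has two entries and B = JᵀJ is a 2 × 2 matrix.

Next, bring in the bounds. Put each parameter's distance to the limit in its downhill direction into v, and form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). The script solves the trust-region subproblem exactly, minimizing ĝᵀs + ½sᵀHs over ‖s‖ ≤ Δ.

That choice would deserve attention in a poorly identifiable biochemical model with roughly ten to a hundred parameters. There, fides with Gauss-Newton or SR1 usually gets more successful starts per gradient evaluation by confining s to the plane of the gradient and Newton directions. Laboratories report differing rankings, so you would confirm that from shared starts on your own model.

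Here only two parameters are fitted. Orthonormalizing two independent directions gives a square orthogonal matrix Q. Every step can then be written as s = Qq with ‖q‖ = ‖s‖, so the planar problem is the full problem in different coordinates. If the directions happen to be parallel, they span a line that the exact search already includes. There are no extra dimensions for the plane to exclude.

It remains to compute the step. For positive definite H, take s = −H⁻¹ĝ if it lies within the radius, using the pseudoinverse if H is singular. Otherwise, increase λ from zero until s = −(H + λI)⁻¹ĝ has length Δ. Propose Ds, reflect at bounds as needed, and use the ratio of actual to predicted improvement to accept or reject it and update Δ. Repeat to convergence from each start.

Keep the script's exact solver, and report Vmax and Km from the best fit.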